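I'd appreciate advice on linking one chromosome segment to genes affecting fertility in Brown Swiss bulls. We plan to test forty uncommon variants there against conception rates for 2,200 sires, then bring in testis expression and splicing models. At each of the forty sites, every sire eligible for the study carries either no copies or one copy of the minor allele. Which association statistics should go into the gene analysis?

Use ordinary additive statistics. Recessive coding helps with Brown Swiss fertility when an effect is concentrated in bulls carrying two copies of an allele, because an additive fit dilutes their signal among unaffected carriers. Your sires include no minor-allele homozygotes. The only available contrast is one copy against none, and dosage coding already captures it completely, so recoding would add nothing. Fit allele dosage in a mixed model that accounts for relatedness, align the effect alleles with your prediction models, and proceed to S-PrediXcan and colocalization as usual.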